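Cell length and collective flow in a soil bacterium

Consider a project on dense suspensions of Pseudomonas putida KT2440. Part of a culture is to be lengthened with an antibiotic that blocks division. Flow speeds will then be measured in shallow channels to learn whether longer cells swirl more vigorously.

Only the long cells will meet the drug, so length may not be the sole difference. In E. coli W3110, practical experience shows that cephalexin can greatly increase clumping, and lengths are compared in the Antigen 43 deletion, Δflu. Neither the problem nor that remedy can be assumed for Pseudomonas.

Wash both samples identically, match them at the highest working volume fraction, and look for persistent clusters throughout the observation period, even if swimming is normal. If clusters appear, try debris removal or drug-free elongation. Compare flows once both samples stay dispersed.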